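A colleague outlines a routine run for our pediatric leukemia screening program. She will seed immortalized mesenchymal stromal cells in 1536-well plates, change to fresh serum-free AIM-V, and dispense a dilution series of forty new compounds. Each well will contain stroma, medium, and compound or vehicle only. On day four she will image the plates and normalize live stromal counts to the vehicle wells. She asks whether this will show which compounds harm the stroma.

The plan is sound. The trouble to remember with this platform arises when thawed primary leukemia cells are added in fresh serum-free medium. They can detach the stromal layer, making counts and potency estimates unreliable, even while stroma-only wells stay intact.

Here no well receives a leukemia sample, so that trigger is absent, and the vehicle wells are the right comparison for the treated ones. There is no reason to prepare conditioned medium. She should use fresh AIM-V, do her normal image checks, and fit the stromal dose-response curves as planned.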